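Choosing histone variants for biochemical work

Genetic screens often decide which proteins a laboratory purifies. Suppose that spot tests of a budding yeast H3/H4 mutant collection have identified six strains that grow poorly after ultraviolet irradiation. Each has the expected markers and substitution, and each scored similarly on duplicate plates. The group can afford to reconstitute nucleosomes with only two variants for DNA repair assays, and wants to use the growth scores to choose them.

Rank the variants only after remaking them in yeast. A collection strain's score reflects its entire genome, including any acquired mutation or change in ploidy, and duplicate plates share those faults. On reconstruction, the most sensitive candidate may grow normally, while another may be sick even without irradiation.

Start with a haploid in which one H3-H4 locus has been replaced by a marker. Transform in each differently marked mutant cassette, select for it, and screen for loss of the resident marker. Confirm by flanking PCR and sequencing, then remove the second locus by crossing. Take a wild-type cassette through the same procedure. Verify haploidy by flow cytometry with haploid and diploid standards, since diploidized cells can still mate.

Freeze several independent isolates promptly and score them on irradiated and untreated plates. Purify variants whose sensitivity recurs and follows the allele through a cross.

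A plasmid shuffle offers a quicker preview, but extra copies can mask a defect, so it cannot eliminate a candidate. Many hits may hold up, but no collection-wide error rate is established.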